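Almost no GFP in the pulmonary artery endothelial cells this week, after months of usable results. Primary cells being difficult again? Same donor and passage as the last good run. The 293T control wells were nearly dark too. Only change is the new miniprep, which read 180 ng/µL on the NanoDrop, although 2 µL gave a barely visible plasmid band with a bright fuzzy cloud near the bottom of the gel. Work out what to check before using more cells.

The miniprep is the likely culprit. The 293Ts failed too, which argues against the primary cells, and a bright fuzzy cloud at the bottom of the gel is typical of RNA. The NanoDrop counts RNA as well as DNA, so you probably transfected far less plasmid than you thought. At 180 ng/µL, 2 µL would be 360 ng, which should give a strong band.

To confirm, measure the prep with a dsDNA dye assay such as Qubit, or run a linearized aliquot against a ladder of known mass, alongside the old prep if any remains. Treat another aliquot with RNase A for 15 to 30 minutes at 37 °C. If the cloud disappears, it's RNA. If it stays, suspect degraded DNA, which is more likely with an endA-positive strain. An A260/280 of 2.0 or above also hints at RNA, but a normal ratio doesn't exclude it.

The usual cause is resuspension buffer whose RNase A was never added or has aged, followed by overloading the column with too much culture. Use fresh buffer with RNase A at about 100 µg/mL and store it at 4 °C. Since the plasmid yield was also low, start from a fresh colony of a strain such as DH5α with fresh antibiotic. I'd make an endotoxin-free midiprep rather than rescue this tube, because endothelial cells are sensitive to endotoxin and one batch will cover many experiments. Check it with a diagnostic digest, and look for a strong, mostly supercoiled band in the uncut lane.

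Before using more endothelial cells, test the new prep in 293Ts beside a known good GFP plasmid, at equal amounts by dye assay. If both are bright the next day, go back to your usual protocol. If only the known good plasmid works, sequence the new one. If both are dark, replace the transfection reagent and check the microscope with a fluorescent sample.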